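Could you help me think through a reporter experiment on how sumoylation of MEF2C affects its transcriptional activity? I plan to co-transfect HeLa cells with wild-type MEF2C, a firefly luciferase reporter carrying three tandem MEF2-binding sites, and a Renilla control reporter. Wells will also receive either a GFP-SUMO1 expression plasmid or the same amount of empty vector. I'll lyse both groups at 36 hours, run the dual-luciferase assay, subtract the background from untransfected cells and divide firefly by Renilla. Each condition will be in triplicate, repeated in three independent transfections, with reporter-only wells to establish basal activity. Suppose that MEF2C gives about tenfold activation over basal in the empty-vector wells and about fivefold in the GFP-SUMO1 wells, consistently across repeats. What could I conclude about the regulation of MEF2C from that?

The tempting reading is that SUMO attaches to MEF2C and halves its activity. However, extra SUMO1 is available to every SUMO substrate in the cell, including regulators of MEF2 such as HDAC4 and p300. For those to explain your result, they would only need to shift this reporter twofold, which is quite plausible and could well be in the same direction.

Your controls don't separate these routes. Renilla corrects for transfection and for effects shared by both promoters, and it may itself respond to SUMO1. Reporter-only wells, with and without GFP-SUMO1, can reveal a change in basal activity, but would miss an effect on a cofactor that MEF2C recruits. Either mechanism would reproduce consistently.

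The informative addition is MEF2C-K391R, which lacks the acceptor lysine, tested with and without GFP-SUMO1. If wild type is repressed and K391R resists, the effect depends on that site. If both fall by half, it works through something else. Compare each protein's fold repression, since K391R may start higher. Conjugation-defective GFP-SUMO1ΔGG would test whether conjugation is needed, and a blot would show whether MEF2C becomes modified or changes in abundance.

As it stands, you could conclude that GFP-SUMO1 overexpression roughly halves MEF2C-driven reporter activation in HeLa cells, but not that sumoylation of MEF2C itself is responsible.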